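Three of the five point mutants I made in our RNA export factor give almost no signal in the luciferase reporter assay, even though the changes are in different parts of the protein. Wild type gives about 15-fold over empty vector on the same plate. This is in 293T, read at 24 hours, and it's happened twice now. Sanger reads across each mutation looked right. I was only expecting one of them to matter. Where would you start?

I'd start with a western of all five mutants beside wild type, and send the three dead plasmids for whole-plasmid sequencing the same day. Sanger reads across the mutation leave most of the construct unchecked.

- My first suspect is the plasmids. Mutagenesis can introduce frameshifts, deletions or promoter damage elsewhere, and poor minipreps can transfect badly beside a wild-type midiprep. Check the DNA on a gel, then test two independent clones of each, prepared alongside wild type. If the three share a template, sequence that too. Subclone any damaged construct's verified insert into fresh backbone.
- The proteins may be unstable. Correct, clean DNA with a weak band points here, especially for buried residues. Try a gentler substitution or a neighboring surface residue, and titrate wild type down to see whether low expression explains the loss.
- The phenotypes may be real. Export factors need RNA binding, localization, receptor binding and often self-association, so distant changes can each abolish activity. If sequence and expression are normal, check localization by immunofluorescence, then binding.

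Meanwhile, look at your raw values, including the control luciferase if you have one. A low control in just those wells suggests bad DNA or toxicity. Your 15-fold wild-type response says the assay itself is working, so keep the conditions, and save lysate from the next run so the western reflects the same transfection.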